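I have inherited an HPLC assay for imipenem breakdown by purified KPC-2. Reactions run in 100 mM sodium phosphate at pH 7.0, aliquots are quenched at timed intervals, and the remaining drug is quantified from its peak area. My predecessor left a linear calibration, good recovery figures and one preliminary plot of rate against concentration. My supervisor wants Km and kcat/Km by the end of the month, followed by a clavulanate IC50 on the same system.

Ordinarily I would keep the validated method and fit more points, but that would faithfully measure an inhibited enzyme. Phosphate competes at the KPC-2 active site with a Ki of about 7 mM, and it acts in the tube before anything reaches the column. Because Km,app = Km(1 + [phosphate]/Ki), I should expect a substantially inflated Km, a depressed kcat/Km and a roughly normal kcat. Clavulanate would look severalfold weaker too. Neither the calibration nor a good hyperbolic fit could reveal this.

My main job is therefore to replace the reaction buffer. I will use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. Half a litre takes 1.19 g of the free acid, 4.38 g NaCl and 50 mg BSA, titrated with NaOH to pH 7.0 at reaction temperature. I must resist using 100 mM HEPES, which also raises Km. Stocks must bring in under 0.5 mM phosphate, and I will recheck peak recovery in the new mixture.

The size of the bias is less well established for imipenem than for cephalothin, so I will measure it:

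1. I will prepare phosphate and HEPES series at 10, 30, 60 and 100 mM, all at pH 7.0.
2. I will calculate I = ½Σcz² from every ion's concentration and charge, counterions included, and top up with NaCl to one value, since salt changes rates independently.
3. I will obtain replicate saturation curves in every solution.
4. I will fit each buffer's curves together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is its concentration, and use an extra-sum-of-squares F-test against mixed inhibition.
5. I will look for increasing Km with unchanged kcat in the separate fits, then settle on a concentration comfortably below Ki.

The clavulanate titration comes last, in that buffer, with its full composition reported.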